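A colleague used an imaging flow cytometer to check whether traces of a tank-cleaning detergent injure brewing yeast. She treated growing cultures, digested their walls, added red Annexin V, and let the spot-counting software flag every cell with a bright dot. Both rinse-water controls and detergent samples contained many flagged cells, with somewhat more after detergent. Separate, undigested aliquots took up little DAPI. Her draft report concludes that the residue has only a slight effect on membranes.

Dots like these come from exposed phosphatidylserine, which yeast can display at old bud scars as well as at wounds. The software counts both, so wounding an already flagged mother changes nothing. Low DAPI uptake is also weak reassurance, because rapid calcium-dependent resealing appears to hide most wounds.

She should rerun the samples with Calcofluor white added after Annexin V, masking chitin rings as scars while retaining dots on compact chitin spots, which form at wounds. The figure to compare with controls is the percentage of all scored cells having a dot outside scars, with lysed and uniformly bright cells reported separately. If the cytometer cannot resolve rings around the whole cell, she needs microscope stacks. Support for the scar signal is still slim, so she should check that her control dots mainly fall on rings.

She should also repeat the DAPI test for 15 minutes with no addition, detergent, 20 mM EGTA, and both. Strong uptake confined to the combination would suggest wounds that normally reseal, although possible sensitization by EGTA prevents an exact rate.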